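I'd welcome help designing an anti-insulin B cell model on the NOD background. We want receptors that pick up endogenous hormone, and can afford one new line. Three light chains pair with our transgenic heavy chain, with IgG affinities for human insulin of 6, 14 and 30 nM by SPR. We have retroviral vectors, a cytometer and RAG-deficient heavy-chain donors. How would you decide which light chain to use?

Notice that the molecule you have characterized differs from the one your experiment needs. Whenever a convenient version stands in for the working version, its ranking is provisional, because the measurement leaves out whatever changes between them.

Your stand-in is soluble IgG, and your working version is membrane immunoglobulin. For insulin, an antibody that looks somewhat weaker by SPR can hold antigen far longer as a receptor, even with monomeric antigen and matched surface levels. This rests on few clones and is unexplained, so don't assume that every receptor gains. But choosing the 6 nM clone could spend your only line on cells that capture little, and you might then blame a shortage of available insulin.

Rank all three on B cells. Transduce the light chains into IL-7-cultured donor marrow, include a nonbinding receptor, and gate on a narrow band of surface immunoglobulin stained with a Fab. Titrate singly biotinylated insulin from 0.1 nM to 10 µM, using mouse as well as human hormone. Repeat with unlabeled insulin and a noncompeting detection antibody, keeping washes quick and identically timed. Fit the loss of labeled insulin in excess competitor to get koff, and calculate half-life as 0.693/koff.

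Favor the highest occupancy near physiological concentration, backed by half-life. Before making the line, transfer those cells into NOD hosts and stain spleen and pancreatic lymph nodes for bound insulin about a week later.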